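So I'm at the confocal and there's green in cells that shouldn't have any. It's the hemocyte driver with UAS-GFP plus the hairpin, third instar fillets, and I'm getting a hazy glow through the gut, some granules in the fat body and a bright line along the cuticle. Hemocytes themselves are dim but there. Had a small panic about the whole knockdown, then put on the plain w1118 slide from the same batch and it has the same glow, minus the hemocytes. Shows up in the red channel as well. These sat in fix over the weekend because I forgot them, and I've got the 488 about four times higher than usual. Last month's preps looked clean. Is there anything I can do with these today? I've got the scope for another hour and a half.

Yes, you can probably still get cell counts and positions. The glow is autofluorescence, since it's in w1118 and in both channels, so it says nothing against your knockdown. The long fix raised the background and dimmed the GFP, and the extra laser power makes it obvious.

1. Spend ten minutes narrowing detection to about 500 to 530 nm. Keep the pinhole at 1 Airy unit, lower the 488 as far as you can and average four lines.

2. Collect red sequentially with the 561. Hemocytes should be green only, while background appears in both, so you can mask it or subtract a scaled red image later.

3. If there's a spectral detector, try unmixing with w1118 as the background reference, but give it no more than 15 minutes.

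4. Use the remaining hour on body wall hemocytes away from gut and fat body, imaging knockdown, controls and w1118 at identical settings.

Don't compare intensities or counts with last month's preps, because you'll miss the faintest cells. If the hemocytes still don't stand out, give up the slot, unmount the fillets and stain with anti-GFP and a 647 secondary, where the background is much lower. For numbers you'd publish, repeat with 20 to 30 minutes in 4% formaldehyde, then hold the fillets in PBS at 4°C.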